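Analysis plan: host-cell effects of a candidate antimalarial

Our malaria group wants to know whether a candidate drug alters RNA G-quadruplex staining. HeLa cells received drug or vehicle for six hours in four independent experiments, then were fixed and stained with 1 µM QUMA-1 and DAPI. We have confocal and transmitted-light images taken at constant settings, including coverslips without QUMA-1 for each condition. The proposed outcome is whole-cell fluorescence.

Whole-cell fluorescence will be the primary outcome. That measure is misleading in fixed *Plasmodium falciparum*, where much of the QUMA-1 signal appears to come from nuclear DNA and nuclease controls are needed before any is assigned to RNA. Although our drug is aimed at the parasite, the cells on these coverslips are human, and QUMA-1 is RNA-selective in human cells. The standard analysis therefore applies.

1. We will code the image files so that the analyst does not know the treatment.
2. We will outline cells from the transmitted-light images, using DAPI to help separate neighbours. This keeps dye brightness from determining which cells are measured.
3. We will exclude cells that are out of focus, overlapping or cut by the image edge, and check that the detector was not saturated.
4. We will record each cell's area and mean QUMA-1 intensity. From the intensity we will subtract the mean for dye-free cells given the same treatment, which accounts for autofluorescence and any fluorescence from the drug.
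5. We will average the corrected values for each condition within each experiment and calculate log2(drug/vehicle). This gives four independent values, since cells sharing a coverslip are not independent replicates.
6. We will test those values against zero with a two-sided, one-sample t-test, and report the fold change with its 95% confidence interval. All four ratios will be plotted, along with cell areas to reveal any shrinkage or spreading.

We will describe a difference as a change in RNA G-quadruplex staining in fixed HeLa cells. It will not be presented as a measure of how much RNA is folded in living cells.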